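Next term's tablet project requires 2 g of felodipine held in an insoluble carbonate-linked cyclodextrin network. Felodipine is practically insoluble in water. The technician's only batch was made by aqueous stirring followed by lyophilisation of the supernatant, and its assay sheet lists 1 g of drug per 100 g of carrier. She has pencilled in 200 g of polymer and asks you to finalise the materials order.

Question 1. Before ordering, remake a small batch with the felodipine completely dissolved in ethanol. Why does this come first?

The order depends on loading, which could rise about tenfold. An ample supply of dissolved drug seems to count for more than water's push into the cavities. Her work-up also left behind any polymer that sedimented.

Question 2. How do you obtain a dependable figure?

Confirm that the network remains a filterable solid in absolute ethanol. Stir 50 mg of it with 100 mg of drug dissolved in 10 mL for 48 hours, at room temperature away from light. Filter, dry the retained powder for three days at 25 °C, then extract and assay it, checking separately for surface crystals. Little is known about how widely the benefit holds, so process water and 50% ethanol samples identically.

Question 3. What should she buy?

Carrier mass equals 100 × required drug mass / percentage loading on a carrier basis. If loading reached 10%, she would need 20 g, plus an allowance for losses. That soak takes 40 g of felodipine, most of which stays in the filtrate, so budget for both.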